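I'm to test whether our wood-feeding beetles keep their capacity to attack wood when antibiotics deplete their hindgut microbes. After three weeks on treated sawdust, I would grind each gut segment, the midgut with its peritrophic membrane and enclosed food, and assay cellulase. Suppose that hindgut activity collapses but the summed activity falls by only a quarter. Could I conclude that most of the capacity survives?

That sum merges a cavity with its surroundings, and anything nearby gets counted as inside. Ant surveys meet this when whole-body extracts let gut bacteria pass for surface residents.

My stray contribution would be the midgut wall, which in one beetle holds around 80% of that region's cellulase, probably beyond the wood's reach. A large, steady wall reading could mask a severe luminal loss, and I would wrongly call the microbes dispensable.

To conclude anything, I need contents assayed apart from walls, in treated and untreated beetles. I'll open each segment and the membrane in 100 µL of cold buffer, rinse without scraping, and only then sonicate. I'll add supernatant activity to that extracted from the particles with detergent, and judge the treatment by those luminal totals.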